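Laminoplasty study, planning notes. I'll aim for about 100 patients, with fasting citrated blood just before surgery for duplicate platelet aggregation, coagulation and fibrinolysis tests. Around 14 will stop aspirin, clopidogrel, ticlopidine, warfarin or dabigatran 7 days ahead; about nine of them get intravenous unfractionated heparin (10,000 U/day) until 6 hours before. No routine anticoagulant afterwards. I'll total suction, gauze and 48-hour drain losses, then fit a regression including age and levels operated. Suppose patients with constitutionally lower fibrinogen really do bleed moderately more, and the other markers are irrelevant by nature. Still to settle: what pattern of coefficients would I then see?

The main question is whether the preoperative sample reflects each patient's own haemostasis or leftover medication. Residual heparin could prolong the aPTT and increase bleeding, creating an association for a marker that is otherwise irrelevant. However, 10,000 U/day is a low dose, with a half-life of roughly an hour, so six hours leaves only a few percent of an already modest level. It also involves only about nine patients, and Clauss fibrinogen assays tolerate far more heparin than that.

The oral drugs raise a similar concern. Seven days is ordinarily enough for warfarin and dabigatran to wear off, and for most platelets exposed to aspirin or clopidogrel to be replaced. Ticlopidine can linger somewhat longer, but a few patients with partial inhibition would need unusually heavy losses to produce a convincing aggregation coefficient. Refitting without the 14 treated patients is a sufficient check.

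Fibrinogen also rises with age and inflammation, and it can correlate with aggregation and clotting times. Age is already in the model, and acute inflammation should be uncommon before elective surgery. Other markers might borrow some of fibrinogen's association when examined alone, but that should disappear once fibrinogen is included. These correlations would mainly widen the confidence intervals, without reversing the sign.

The expected pattern is therefore a negative coefficient for fibrinogen, meaning more blood loss at lower concentrations, with the adjusted coefficients for aggregation, the other coagulation tests and fibrinolysis scattered around zero. Levels operated will probably have a positive coefficient, while the premise doesn't fix the one for age. As a rough guide, 100 patients gives about 80% power for a partial correlation near 0.3, so a moderate fibrinogen effect should be visible, although somewhat blurred by imprecise gauze and drain measurements. The medication schedule is unlikely to alter this pattern.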